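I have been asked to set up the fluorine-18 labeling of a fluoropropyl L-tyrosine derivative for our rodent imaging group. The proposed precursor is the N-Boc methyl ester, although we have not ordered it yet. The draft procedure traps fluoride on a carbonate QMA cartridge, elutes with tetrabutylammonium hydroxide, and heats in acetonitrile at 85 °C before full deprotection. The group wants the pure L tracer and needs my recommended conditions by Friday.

The natural first move is to replace hydroxide with neutral tetrabutylammonium tosylate and condition the cartridge with bicarbonate. Neither is likely to stop racemization. Tosylate displaces basic anions from the resin, and bicarbonate conditioning leaves the eluate more basic than a water rinse does. With this Boc methyl ester, I should expect nearly racemic product from either eluent.

So the order is what I need to change. I will request the N-trityl tert-butyl ester, which can stay essentially enantiopure even with hydroxide, probably because its alpha proton is shielded and less acidic. A Boc tert-butyl ester would offer only partial protection. If I use tosylate, I will rinse the 46 mg cartridge with 2 mL of water and nothing else.

The ranking rests on a few compounds that also differed in other ways, so ours needs checking. Once a racemic standard resolves on chiral HPLC, I will calculate enantiomeric excess as 100 × (S − R)/(S + R) from the peak areas of both precursor and product.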